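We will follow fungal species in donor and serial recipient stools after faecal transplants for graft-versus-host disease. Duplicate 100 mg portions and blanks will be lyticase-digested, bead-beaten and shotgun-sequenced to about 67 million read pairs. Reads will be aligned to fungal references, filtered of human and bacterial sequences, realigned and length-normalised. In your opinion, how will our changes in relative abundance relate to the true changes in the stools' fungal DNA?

Let's follow a fungal genome from the stool to our table. First it has to leave its cell. Lyticase and bead-beating together open most yeasts and many tougher forms, although some spores will stay behind. If we always recover one species half as well as another, their proportions are biased, but the fold change in their ratio survives. To invent a large change, recovery would have to shift severalfold between visits, which is unlikely for the main species under one protocol.

Next our genome competes for reads with bacterial and human DNA, and the human share can be large in gut graft-versus-host disease. If fungi supply roughly 0.01% of 67 million pairs, we keep about 6,700. A species at 10% then has about 670 pairs, giving roughly 4% counting error, while one at 0.1% has only seven. Extra host DNA therefore costs us precision and rare species, without systematically reordering the common ones. Our blanks show where reagent DNA starts to matter.

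Then we assign the reads. Human or bacterial sequence matching a contaminated fungal reference could create a false bloom, but filtering and realigning removes most of that. Close relatives can still swap reads, and species without references drop out. These errors are largely consistent between samples, and we can check a surprising species by seeing whether its reads spread across its genome. Length normalisation applies a fixed factor per species, so it cannot invent a trend.

We should therefore expect our changes to track the real changes in the stools' fungal DNA composition, in direction and approximately in size, for species well above the blanks with adequate counts. Rare species flickering near detection will be less dependable. These remain shares, so a species can rise because others fall, and absolute changes per gram would need a spike-in or fungal qPCR.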